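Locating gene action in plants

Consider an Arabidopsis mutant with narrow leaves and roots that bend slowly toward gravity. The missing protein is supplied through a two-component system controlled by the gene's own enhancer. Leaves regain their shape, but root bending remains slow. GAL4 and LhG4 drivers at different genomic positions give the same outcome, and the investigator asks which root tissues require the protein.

It is tempting to conclude that the drivers miss a tissue. Yet both introduce the same enhancer fragment, which might itself slow bending and so obscure rescue without affecting leaves. This effect has limited support, from flies, and must be checked directly in plants. Measure bending in otherwise wild-type seedlings carrying each driver without an effector, matching the rescue copy number, beside driver-free siblings. Then replace the driver with one from an unrelated locus that covers the same tissues and is harmless alone. If bending recovers, no tissue beyond that pattern need be invoked.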